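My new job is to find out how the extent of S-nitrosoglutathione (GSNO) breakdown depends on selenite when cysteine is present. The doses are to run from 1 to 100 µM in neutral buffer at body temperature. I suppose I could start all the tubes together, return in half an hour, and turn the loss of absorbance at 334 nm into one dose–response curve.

What stands out is that this series crosses 10 µM selenite with cysteine as the thiol. From about there upward, secondary products push absorbance back up after its initial fall. At 10 µM I should expect the bottom near five minutes and a plateau by about fifteen. Coming back at thirty, I could mistake a finished reaction for a stalled one, even with A500 subtracted.

So I need whole traces. I'll scan GSNO by itself, put in selenite and then cysteine, and take a spectrum twice a minute for half an hour. I'll also run mixtures omitting selenite or GSNO, although I can't simply subtract the GSNO-free one, because GSNO might affect how the products form.

From A = A334 − A500 I'll work out (A_start − A_min)/A_start, checking that the 334 nm band disappears. Products may already be absorbing at the lowest point, so a rebounding trace only tells me the least that has decomposed. Nor can I presume that doses between 3 and 10 µM escape.

I'll plot extents for 1–3 µM, and show the rebounding doses separately as lower bounds, each with its time.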